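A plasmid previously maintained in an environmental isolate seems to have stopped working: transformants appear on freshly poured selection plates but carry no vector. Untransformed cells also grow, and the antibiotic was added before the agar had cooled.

The plates are the likely problem, because hot agar can inactivate the antibiotic. Growth of untransformed cells shows that selection has failed, so your colonies are probably ordinary host cells, and there is no reason yet to blame the plasmid.

Pour a new batch, cooling the agar to 50 to 55 °C in a water bath before adding antibiotic at the concentration that worked before. Use a freshly prepared stock and recheck the dilution, since a degraded or miscalculated stock is the next likeliest cause. Swirl well, and store the plates at 4 °C in the dark.

Before transforming again, plate the untransformed isolate from your frozen stock, a known sensitive E. coli and a plasmid-carrying strain on the new plates and on antibiotic-free plates. Use about as many cells as you would in a transformation, since a heavy inoculum can overwhelm selection. If only the plasmid carrier grows with antibiotic, the problem is solved. If the sensitive E. coli also grows, suspect the antibiotic or the medium, particularly high salt, which weakens aminoglycosides such as kanamycin, and magnesium, which weakens tetracycline.

If the E. coli is inhibited but your isolate grows, confirm its purity and identity, then test a twofold concentration series and select at two to four times the lowest level that stops it. Should no practical concentration work, go back to an earlier freezer stock or change the marker.

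Once the controls behave, repeat the transformation with a no-DNA control, restreak several colonies on selection, and confirm them by PCR. Pick them promptly if you use ampicillin, or switch to carbenicillin to reduce satellites. Discard the old plates, but if you froze the isolate while it carried the plasmid, streaking that stock on the new ones may save you the transformation altogether.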